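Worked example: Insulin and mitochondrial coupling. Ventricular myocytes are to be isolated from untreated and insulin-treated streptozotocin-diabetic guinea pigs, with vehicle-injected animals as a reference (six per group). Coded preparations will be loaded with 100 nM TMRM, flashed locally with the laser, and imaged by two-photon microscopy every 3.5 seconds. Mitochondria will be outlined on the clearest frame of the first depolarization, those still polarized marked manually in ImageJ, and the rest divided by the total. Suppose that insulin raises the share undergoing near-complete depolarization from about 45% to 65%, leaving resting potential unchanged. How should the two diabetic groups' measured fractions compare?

Your readout depends on telling bright mitochondria from dark ones, so the contrast matters first. Each 60 mV or so of lost potential reduces TMRM accumulation about tenfold, and near-complete depolarization removes over 100 mV. Even allowing for bound dye, some quenching at 100 nM and blur from neighbours, that should leave a severalfold brightness difference. Equal resting potentials give both groups a similar starting point. Scoring by eye should therefore produce few ambiguous calls, and coding keeps the errors from favouring either group. If 10% of each class were misclassified, 45% and 65% would read as 46% and 62%. Erasing the gap would take nearly random scoring.

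Timing could matter if the event fell between frames or the dye left too slowly. However, TMRM leaves a depolarized mitochondrion within seconds, while these flash-triggered depolarizations typically last roughly tens of seconds, in cycles of about one to two minutes. Imaging every 3.5 seconds should give you several frames near the trough.

The darkest mitochondria could also be missed when you draw outlines, removing them from both numerator and denominator. Their regular rows and residual signal help, and overlaying the pre-flash frame will settle doubtful ones. Even missing a fifth of them would give roughly 40% and 60%, leaving the difference intact.

You should measure a higher depolarized fraction in the insulin-treated group, about 0.65 against 0.45 in untreated diabetic animals. That is a gap of roughly 20 percentage points, perhaps slightly narrowed by scoring errors. With resting potential unchanged, it indicates that more of the network takes part in the triggered depolarization, consistent with stronger coupling between mitochondria.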